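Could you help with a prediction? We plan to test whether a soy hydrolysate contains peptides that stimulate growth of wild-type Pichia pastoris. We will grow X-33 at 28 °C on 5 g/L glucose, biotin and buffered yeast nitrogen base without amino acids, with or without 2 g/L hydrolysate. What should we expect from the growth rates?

Your design adds a complex mixture to a standard strain that is assumed to lack nothing. When a stock has an unrecognised quirk, its effects get assigned to whatever the experimenter introduced. In E. coli K-12, leftover surface-sugar genes can hinder the attachment of foreign sugars to proteins, making a sound imported pathway look poor.

Your host is likely to make the addition look good instead. X-33 is short of histidine in your base medium, and soy hydrolysate contains some. I would expect faster growth, with an unknown share due to simple nutritional rescue. You could spend months hunting a stimulatory peptide that doesn't exist.

Whatever the catalogue says, X-33 is a mutant, with an impaired His4 (C557G) and over 70 further mutations from GS115. Put 40 mg/L L-histidine in the precultures and in both arms, and verify that doubling it leaves the baseline rate unchanged. Sample hourly, and count only stimulation above that baseline. Before claiming an effect on wild-type Pichia, repeat the comparison in the ancestor Y-11430 (CBS7435).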